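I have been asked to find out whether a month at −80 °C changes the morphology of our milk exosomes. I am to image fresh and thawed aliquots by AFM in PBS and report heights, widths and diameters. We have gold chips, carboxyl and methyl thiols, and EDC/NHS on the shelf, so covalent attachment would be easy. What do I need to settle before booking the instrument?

I should mount both aliquots on poly-L-lysine/glutaraldehyde mica. The gold is tempting because it should hold particles firmly, but some exosomes attach more sparsely and sit lower on that activated monolayer. Could I just calculate volume to undo the flattening? No, their volume-based diameter is still only about half what it is on the mica, and further from the electron microscopy value.

Nobody has established why. Large vesicles might burst, or smaller ones might be retained preferentially. Whatever the reason, I don't want a storage comparison built on sizes that may already be far too low.

I will put 100–200 µL of 0.01% poly-L-lysine on freshly cleaved mica, follow with the same volume of 0.2% glutaraldehyde, and finish with 15 µL of exosomes. Each gets half an hour and a PBS rinse at pH 7.2. I will scan in PBS that day, recording height H, tip-corrected width at half height D, and (D²H)^(1/3).

Even here, height will be roughly two-thirds of width, so flatness alone won't mean freezing damage. I will judge thawed against fresh on identically coated mica.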